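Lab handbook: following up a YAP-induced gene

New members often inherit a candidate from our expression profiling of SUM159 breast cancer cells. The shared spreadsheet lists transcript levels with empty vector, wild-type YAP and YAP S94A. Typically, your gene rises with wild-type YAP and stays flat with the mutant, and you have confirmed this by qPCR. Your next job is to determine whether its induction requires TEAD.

1. **Make TEAD depletion with wild-type YAP your main experiment.** S94A impairs SRF association too, and can silence responses that TEAD loss enhances. The spreadsheet implicates only the mutated region.
2. **Profile the paralogs and target those expressed together.** They can cover for each other. Stable shRNA against TEAD1, TEAD3 and TEAD4 is a reasonable starting point.
3. **Cross vector and YAP with control and TEAD hairpins.** Each background needs its own baseline, because depletion may move it.
4. **Confirm reduced CYR61 and ANKRD1.** Otherwise, TEAD may still be working. CTGF is unsuitable because SRF also regulates it.
5. **Divide the YAP-minus-vector difference under knockdown by that under control.** This measures surviving induction. Near zero in healthy cells favors a requirement, while one or thereabouts, or anything higher, weighs against it. Middle values may reflect partial dependence or residual TEAD.
6. **Add back hairpin-resistant TEAD.** Reversal guards against off-target effects.
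7. **If induction survives, deplete SRF next.** Support for that mechanism is sparse, and many YAP targets do need TEAD, so assess every gene separately.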